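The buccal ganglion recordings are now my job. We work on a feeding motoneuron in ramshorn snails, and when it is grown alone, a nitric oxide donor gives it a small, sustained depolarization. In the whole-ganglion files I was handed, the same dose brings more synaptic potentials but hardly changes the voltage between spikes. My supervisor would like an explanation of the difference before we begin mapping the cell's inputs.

First I need to shut down the ganglion's own nitric oxide production and give that dose again. Neighboring cells could already be saturating the response, even without synapsing on this neuron. The busy traces make inhibition an attractive explanation, but extra synaptic events do not show that anything is being canceled.

I will soak one group in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, and another in vehicle for equally long. The donor works without the blocked synthase. At 30 seconds and 3 minutes, I will take the interspike potential minus its starting value and compare the groups directly.

If inhibition restores something like the culture response, existing saturation becomes my leading explanation, and I would expect a more negative baseline too. Otherwise I will investigate incomplete block, drug access, circuit opposition, and culture artifacts. I will skip cadmium, which can eliminate the direct response itself.

Support for this explanation is narrow, so I will also see whether a scavenger hyperpolarizes cells in untreated ganglia.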